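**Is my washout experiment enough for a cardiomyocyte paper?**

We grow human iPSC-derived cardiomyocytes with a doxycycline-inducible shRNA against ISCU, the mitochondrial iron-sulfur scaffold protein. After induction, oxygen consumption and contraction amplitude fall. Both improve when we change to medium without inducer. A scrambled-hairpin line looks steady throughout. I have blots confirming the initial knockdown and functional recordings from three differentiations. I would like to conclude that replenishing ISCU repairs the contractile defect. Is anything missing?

**Accepted answer**

You have shown that the induced defect is reversible. To credit ISCU, you need to put it back with doxycycline still in the medium.

Doxycycline slows mitochondrial protein synthesis. Cells already struggling to build iron-sulfur clusters may be unable to absorb that extra burden, while your scrambled line copes. Washout could therefore help only the knockdown line even without any return of ISCU, and a line × washout test cannot separate the explanations.

Here is what I would run:

1. Make an ISCU cDNA with silent changes across the hairpin's target site, in an AAV that transduces your cardiomyocytes well.
2. Titrate it against uninduced cells until ISCU is close to the native amount. Too much of a mitochondrial protein can itself do harm.
3. Let the defect develop, then randomly assign wells, balanced for contraction amplitude, to ISCU or empty vector. Leave the doxycycline concentration unchanged in both. This is the decisive pair.
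4. Include washout wells, drug-treated scrambled cells and uninduced cells. Transduce some healthy wells to detect vector toxicity.
5. Record respiration and contraction throughout recovery. In sister wells, measure ISCU, a downstream marker such as aconitase activity, and cell number before treatment, early on and at the finish.

Recovery in transduced wells under doxycycline supports your claim. Recovery confined to washout wells suggests that the drug was part of the defect, especially if beating improves before ISCU rises. Bear in mind that a little protein may go a long way. If the construct fails, look for patchy transduction, excessive expression and earlier cell death before drawing conclusions.

This concern comes from limited mouse work, and findings elsewhere are mixed, so your cells may be unaffected. Find out by depleting ISCU with siRNA and comparing cultures with and without your usual doxycycline dose, alongside undepleted cultures treated likewise.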